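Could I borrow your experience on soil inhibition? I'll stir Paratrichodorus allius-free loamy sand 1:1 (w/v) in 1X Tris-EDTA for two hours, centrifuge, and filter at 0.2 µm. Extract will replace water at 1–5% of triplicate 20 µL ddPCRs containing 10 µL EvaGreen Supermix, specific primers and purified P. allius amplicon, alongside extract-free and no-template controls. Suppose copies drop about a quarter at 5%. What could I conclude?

Droplet counting works best with purified DNA in a clean buffer. It assumes that magnesium is available, that template survives until cycling, and that positive droplets fluoresce distinctly. A crude soil extract could affect each condition.

The Tris-EDTA is one candidate, since the controls receive water instead. However, 1X buffer contains 1 mM EDTA, so 5% extract contributes at most 0.05 mM. Against roughly a few millimolar magnesium in a typical mix, that removes only about 2%, and soil cations will already occupy some of the EDTA. Around ten times more would probably be needed to matter, so buffer is an implausible explanation.

Filtration also passes soil nucleases, which could attack naked amplicon. They would have to destroy a quarter of the targets during setup, from just 1 µL of extract. That is unlikely with cold assembly, template added last and prompt cycling.

Dissolved humic substances pass the filter too, and can both inhibit polymerase and quench EvaGreen. Dimmer positives could then fall below a threshold copied from clean controls. A shift large enough to lose a quarter would be visible in the amplitude plots, so thresholds should follow the actual clusters.

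With blank no-template controls and sensible thresholds, the reasonable conclusion is that soluble material from this soil lowers measured copies by about 25% at 5% extract, most likely through inhibition. A graded decline across 1–5% would reinforce that reading. The result does not identify the inhibitor or provide a correction factor for other soils or kit-purified DNA.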